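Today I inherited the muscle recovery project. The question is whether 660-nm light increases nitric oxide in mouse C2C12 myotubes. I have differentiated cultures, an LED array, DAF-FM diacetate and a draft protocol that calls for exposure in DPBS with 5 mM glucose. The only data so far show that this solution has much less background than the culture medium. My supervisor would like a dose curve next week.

Low background is useful, but this solution is also the cells' only outside fuel during exposure. That choice can determine whether red light moves the signal at all, and in which direction. My working expectations are about 15% up on pyruvate, flat on nothing, and about a fifth down on succinate an hour later. I can't place glucose on that list. Cells make pyruvate from it, but that doesn't prove it will serve here. If I went straight to the dose curve and got a flat line, I couldn't tell unresponsive myotubes from an unsuitable buffer.

Those expectations are borrowed from one retinal line at 635 nm with this one dye, and the mechanism is unsettled. I need to check them in muscle, so this is my order of work.

1. I'll make DPBS with 8 mM sodium pyruvate as my default, plus the draft's glucose version and a version with no substrate. Each gets 5 µM DAF-FM diacetate.
2. All three go on one plate, each with its own shams under foil. I'll illuminate at 37°C and 0.8 mW/cm² for 60 minutes, giving 2.88 J/cm².
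3. I'll read straight away and keep reading for several hours, since one time point could land in a temporary dip. The fluorescent product builds up, so slopes will be my estimate of production.
4. For each fuel and time, I'll tabulate 100 × (exposed − sham)/sham next to the raw counts. A faint sham can make a tiny difference look impressive.
5. I'll check that a nitric oxide scavenger suppresses any response and that lighting dye alone doesn't mimic it.
6. If glucose gives weak shams and no rise while pyruvate responds, I'll revise the draft to use pyruvate. My predicted direction and replicate count will come from whichever buffer I keep.
7. Then I'll build the dose curve, varying time at constant irradiance.

My conclusion will name the fuel, and I won't extend it to complete medium or intact muscle.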